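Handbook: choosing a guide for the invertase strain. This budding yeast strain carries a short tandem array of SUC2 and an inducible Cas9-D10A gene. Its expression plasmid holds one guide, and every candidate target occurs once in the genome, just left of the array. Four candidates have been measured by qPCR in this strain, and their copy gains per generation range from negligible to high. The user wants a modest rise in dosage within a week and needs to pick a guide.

1. Use the guide with the highest measured gain. Holding back on strength matters when both flanks are nicked, because two strong nicks can underperform together. Here one guide nicks one flank, so its solo rate is the right basis for choosing.
2. Induce three cultures for about three days beside a no-guide control, which reveals background change. One nick may well provide a modest increase.
3. Confirm the gain by qPCR and select clones by invertase activity, because output can peak before copy number does.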